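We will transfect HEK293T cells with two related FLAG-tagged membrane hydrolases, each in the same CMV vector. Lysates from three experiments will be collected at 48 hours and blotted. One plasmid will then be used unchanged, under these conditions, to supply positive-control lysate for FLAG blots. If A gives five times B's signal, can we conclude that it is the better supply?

Ranking candidates under one setting can mislead when the ranking is carried elsewhere. DNA-based sensors, for instance, can be silent at one temperature and responsive at another, probably through altered folding. Likewise, a vector can hold back one coding sequence, so claims about the proteins themselves require a second backbone with a different 5′ untranslated region.

Here, however, the constructs and conditions tested are exactly those to be used. Any advantage conferred by the vector will remain, so the conclusion stands and one backbone is enough.

1. Transfect both plasmids side by side.
2. Quantify unsaturated bands against loading.
3. Make the control lysate with whichever plasmid consistently gives more signal.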